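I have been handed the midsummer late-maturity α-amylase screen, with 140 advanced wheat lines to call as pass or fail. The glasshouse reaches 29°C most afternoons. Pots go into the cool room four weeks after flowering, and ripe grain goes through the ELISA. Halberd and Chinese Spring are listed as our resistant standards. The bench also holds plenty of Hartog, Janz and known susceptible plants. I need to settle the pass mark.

I would have used Halberd and Chinese Spring, but their 7B resistance can give way when a shock follows warm growth. That would lift my pass mark and let susceptible lines through. I'll use shocked Hartog and Janz instead, provisionally taking their mean log optical density plus three standard deviations. In every run, both must stay near their unshocked replicates while shocked susceptibles read clearly higher, or I repeat it. Not every lab sees the tall standards break down, so I'll grow them both ways to check, keeping them out of the calculation.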